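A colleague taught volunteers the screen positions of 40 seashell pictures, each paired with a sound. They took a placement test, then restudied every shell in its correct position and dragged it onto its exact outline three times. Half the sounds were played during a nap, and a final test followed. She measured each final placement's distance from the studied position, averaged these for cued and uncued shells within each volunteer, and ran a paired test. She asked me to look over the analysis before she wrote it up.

Her analysis is the right one, and she can go ahead.

Distance from the studied position can mislead when people finish lenient training with their own slightly wrong locations and nothing corrects them before cueing. A sound then presumably reactivates the wrong location, and its benefit lies in keeping that location steady. In such a design, I would also ask for the distance between each final placement and the corresponding pre-nap placement, because sideways movement barely changes distance from the target.

Here, however, the volunteers saw and practiced the exact positions after the first test. Their earlier placements therefore no longer record what they took into the nap. Someone who misplaced a shell, learned the correction and retained it perfectly would show a large movement between tests, and scoring that movement would count learning as forgetting.

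The studied position is the sensible reference point. She should keep each volunteer's mean uncued error minus mean cued error, test those differences against zero, and report their mean with a confidence interval. A positive value means that cued shells were placed more accurately.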